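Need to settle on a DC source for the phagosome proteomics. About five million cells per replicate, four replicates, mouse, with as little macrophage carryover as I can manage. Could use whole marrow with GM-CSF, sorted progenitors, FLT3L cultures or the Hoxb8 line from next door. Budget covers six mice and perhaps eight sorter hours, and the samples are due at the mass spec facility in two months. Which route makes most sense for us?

I'd use whole marrow with FLT3L. It gives conventional DCs with very little macrophage carryover and should fit your budget without sorting. GM-CSF cultures are heavily mixed with macrophages, which would contribute a disproportionate share of phagosomes, and sorted progenitors are unlikely to supply twenty million DCs.

Use one mouse for a pilot, four as biological replicates and one as a spare. Expect roughly 40 to 60 million marrow cells from each mouse's legs and hips. Seed at 1.5 million per mL in complete RPMI with 100 to 200 ng/mL FLT3L, and collect the loose cells on day 8 or 9. Deplete B220+ pDCs magnetically, then check CD11c, MHC II, CD24, SIRPα and CD64. Five million per mouse is realistic, but price the FLT3L now.

Take the pilot right through phagosome isolation in the first three weeks, because these DCs take up fewer beads than GM-CSF cells and protein yield is your main risk. Include a 4°C bead-binding control, and ask the facility about minimum input and compatible detergents.

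If material falls short, use the Hoxb8 line, provided it's the FLT3L-dependent Hoxb8-FL type. It scales easily, though replicates share one origin. The GM-CSF-maintained version brings the macrophage problem back.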